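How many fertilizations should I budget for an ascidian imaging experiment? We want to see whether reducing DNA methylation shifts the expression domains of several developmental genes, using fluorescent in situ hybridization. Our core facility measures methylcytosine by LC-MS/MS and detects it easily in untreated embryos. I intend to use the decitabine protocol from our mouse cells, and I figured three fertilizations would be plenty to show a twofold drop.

Your mass spectrometry value will average over DNA copied during however many divisions the embryos manage under treatment. Decitabine demethylates by trapping methyltransferases on that DNA, which can also halt cleavage. In invertebrate embryos, such analogs may therefore distort every expression domain while barely moving methylation. You cannot assume a twofold drop, even from success in a related species.

Choose the drug before setting the budget. Divide at least three independent crosses among matched solvent controls, decitabine, zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (around 5 µM). The last is not incorporated into DNA and can remove most methylation without visible harm in some embryos, but you must check it in yours.

Score cleavage, gastrulation, survival and body plan, and have the core report 5mdC/(5mdC + dC) for every dish. Take the lowest dose that reliably reduces this ratio and leaves patterned embryos, even undersized ones.

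Then budget about 8(s/d)² + 2 crosses for 80% power, where d is the mean control-minus-treated difference and s is the standard deviation of those differences. Confirm the loss in the batches you image, and seek genetic support before attributing shifted domains to it.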